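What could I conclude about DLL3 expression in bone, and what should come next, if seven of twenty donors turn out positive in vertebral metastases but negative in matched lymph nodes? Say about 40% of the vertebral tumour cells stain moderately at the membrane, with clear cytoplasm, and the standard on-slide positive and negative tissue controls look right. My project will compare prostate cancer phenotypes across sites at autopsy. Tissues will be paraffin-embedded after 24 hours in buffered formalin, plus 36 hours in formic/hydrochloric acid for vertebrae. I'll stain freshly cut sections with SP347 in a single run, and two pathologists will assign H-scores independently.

Chromogenic SP347 staining was developed on formalin-fixed, undecalcified tumour, chiefly small cell lung cancer, and its specificity rests on that processing. The lymph nodes meet this condition. The vertebrae spend a further 36 hours in strong acid, so every difference between sites is also a difference in treatment. Standard on-slide controls have never been in that acid and show only that the staining run worked.

Acid usually destroys antigen. If that were its only effect, positive bone beside negative node would be a conservative finding, and seven of twenty would be a minimum. However, acid also alters proteins and can expose or create binding sites, so the appearance of the signal matters. DLL3 resides largely in the Golgi and other intracellular compartments, and genuine staining typically includes granular cytoplasmic signal, with or without membrane staining. Moderate membrane staining over clear cytoplasm would be convincing for HER2, but it is atypical for this protein. It raises a risk of acid-induced off-target binding, without proving it.

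Other explanations fit less well. Freshly cut sections exclude slide ageing, a single run excludes batch differences, and both sites receive the same fixation. Autolysis could weaken some nodes, but would not readily explain the unusual pattern in bone. Two pathologists guard against scoring error, although both would faithfully score an artefact.

Because collection has not begun, site and treatment can be separated cheaply. Each nodal metastasis should be split after fixation, with one half given the same 36 hours in acid and both halves stained in the main run, alongside a similarly split DLL3-positive tissue. If negative nodes acquire the membrane pattern, the vertebral scores cannot be read as DLL3, and the comparison needs undecalcified or EDTA-treated bone tumour. If they stay negative and the positive tissue retains signal, the result supports higher expression in vertebral metastases in those seven donors, with negative vertebrae remaining uncertain.

The split-tissue control should therefore go into the protocol now. Without it, the finding would establish only DLL3 immunoreactivity in decalcified bone.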